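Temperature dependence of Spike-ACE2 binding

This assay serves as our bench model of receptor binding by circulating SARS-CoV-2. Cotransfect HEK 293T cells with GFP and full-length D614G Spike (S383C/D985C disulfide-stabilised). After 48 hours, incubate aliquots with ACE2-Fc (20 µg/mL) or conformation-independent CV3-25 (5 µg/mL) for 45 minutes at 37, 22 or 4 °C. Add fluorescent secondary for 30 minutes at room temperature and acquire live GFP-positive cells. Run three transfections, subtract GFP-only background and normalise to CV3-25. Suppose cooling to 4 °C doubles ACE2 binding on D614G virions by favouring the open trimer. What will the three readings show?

ACE2 can bind only when a receptor-binding domain lifts into the up position. The S383C/D985C disulfide ties each of these domains to the S2 region of a neighbouring protomer, holding the trimer closed. Cooling can shift an equilibrium between accessible conformations, but it cannot break that covalent bond.

ACE2-Fc binding will therefore be low, probably near background, at 37, 22 and 4 °C, without the doubling seen on virions. CV3-25 binds S2 and should still confirm surface expression, so all three normalised values will be small. Any residual signal may come from Spike with incompletely formed disulfides, and ratios between such weak signals will be unreliable.

Differences between cell and virion membranes might alter the size of a temperature effect, but they are secondary here, because this construct cannot make the required movement on either surface. A flat result would say nothing about circulating virus. Use D614G Spike without the two cysteine substitutions for the comparison, and keep the locked version as a closed-state control.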